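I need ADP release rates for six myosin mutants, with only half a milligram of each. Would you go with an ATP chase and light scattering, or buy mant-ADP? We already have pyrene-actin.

I'd do the ATP chase with your pyrene-actin. It usually gives a cleaner signal than scattering with less protein, and half a milligram should be plenty. These concentrations are before mixing.

1. Load 0.5 µM myosin heads, 0.5 µM phalloidin-stabilized pyrene-actin and 50 to 100 µM ADP in 20 mM MOPS (pH 7), 50 mM KCl, 5 mM MgCl2 and 1 mM DTT at 20 °C.
2. Mix against 4 mM MgATP, exciting at 365 nm and collecting through a 400 nm long-pass filter.
3. Average three to five shots and fit the fluorescence rise to an exponential.
4. Double the ATP to confirm the rate has plateaued, and run without ADP, which should be much faster. If both hold, you have the ADP release rate from actomyosin.

One milliliter uses about 60 µg of an S1-sized construct. Work out conditions on wild type, but repeat the checks for each mutant, since ATP binding may also have changed. If release is too fast to resolve, as with fast skeletal myosin, cool the whole series.

Scattering is the fallback if a mutant quenches pyrene poorly. Buy mant-ADP if you need release without actin, or if ATP-induced dissociation is too slow for the chase, bearing in mind that the label can shift the rate.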